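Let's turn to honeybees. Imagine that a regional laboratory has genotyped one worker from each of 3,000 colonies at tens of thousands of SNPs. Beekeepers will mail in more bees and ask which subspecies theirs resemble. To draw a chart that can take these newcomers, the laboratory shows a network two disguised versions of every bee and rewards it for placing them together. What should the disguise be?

Most of you would cover up markers, because that tells no lies. Yet covering alone can make about four times as many mistakes on newcomers, and covering more won't save you.

Instead, lie by one allele. For each version, choose a probability uniformly between zero and 0.99, and change each marker with that chance. Zeros and twos become ones. Ones become zeros or twos, fifty-fifty. No bee mutates like that, and that's fine. Cover markers afterward as a secondary measure.

This rests on limited evidence, so try both disguises and score bees the network has never seen.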